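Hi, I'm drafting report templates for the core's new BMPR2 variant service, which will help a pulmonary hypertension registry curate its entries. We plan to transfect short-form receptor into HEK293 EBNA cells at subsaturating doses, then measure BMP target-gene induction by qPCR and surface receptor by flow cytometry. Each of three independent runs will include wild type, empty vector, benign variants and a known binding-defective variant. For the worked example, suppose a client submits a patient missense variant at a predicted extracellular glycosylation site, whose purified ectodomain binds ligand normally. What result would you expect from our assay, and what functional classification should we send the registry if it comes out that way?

We start with what the variant could break. Normal binding by the purified ectodomain argues against a damaged ligand interface, although losing a glycan could still impair folding or delivery to the surface. Flow cytometry should catch a substantial delivery defect in our cells. Subsaturating doses limit masking by excess, and the empty vector and binding-defective control tell us whether we can see receptor function above endogenous signalling. Since the site is only predicted and the ectodomain can fold, our best guess is surface expression and gene induction close to wild type.

Now we ask how far that result travels. A broken binding interface is intrinsic to the protein, so our control should fail in almost any host. A glycosylation defect need not behave that way. Site occupancy, glycan processing, folding surveillance and coreceptors all vary between cell types. The disease chiefly involves pulmonary endothelium, where BMPR2 works with ALK1 and endoglin to respond to BMP9 and BMP10, a setting that HEK293 cells reproduce poorly.

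We are also using the short form, which lacks the long cytoplasmic tail. It can signal through SMADs, but the tail affects trafficking, turnover and other signalling outputs. Our variant could therefore reach the surface normally in this construct and host, yet be deficient as a full-length endothelial receptor. We do not know that it would, but none of our controls tests that possibility, and normal binding makes such mechanisms the ones we most need to exclude.

A classification of "functionally normal" would thus risk the registry downgrading a pathogenic allele. For a wild-type-like result, we should send: "Functional significance indeterminate. No defect detected in surface expression or target-gene induction using short-form BMPR2 in HEK293 EBNA cells. Not to be used as evidence of benignity without testing full-length receptor at near-native levels in pulmonary endothelial cells."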